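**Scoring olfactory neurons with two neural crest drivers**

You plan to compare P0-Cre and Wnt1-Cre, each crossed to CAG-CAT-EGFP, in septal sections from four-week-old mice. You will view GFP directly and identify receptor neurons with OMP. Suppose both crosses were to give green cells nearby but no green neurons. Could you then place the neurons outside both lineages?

**Problem.** No, because both crosses share one reporter and readout. This very pattern occurs even though P0-Cre labels some receptor neurons when ROSA26-lacZ is read by amplified staining. The same recovery is not established for Wnt1-Cre.

**Possible causes.** CAG may be silenced in the neurons, or processed GFP may be too dim. Neither is confirmed.

**Action.** Cross each driver to ROSA26-lacZ. At four weeks, detect β-galactosidase by antibody with tyramide amplification and co-stain OMP. Take your threshold from matched Cre-negative sections and inspect many labelled patches. Some neurons may still escape detection.

**Checks.** Experience varies from lab to lab, so compare native and amplified GFP on neighbouring sections from several of your mice, including Cre-negative ones. Switch to amplification if it clearly adds neurons. Two blanks do not prove absence. Early ubiquitous Cre can confirm that neurons express the reporter, but late or inducible drivers also require a recombination test at their own stage, with ROSA26 in parallel.

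**Decision.** Report the GFP positives now, and score neurons from the added crosses.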